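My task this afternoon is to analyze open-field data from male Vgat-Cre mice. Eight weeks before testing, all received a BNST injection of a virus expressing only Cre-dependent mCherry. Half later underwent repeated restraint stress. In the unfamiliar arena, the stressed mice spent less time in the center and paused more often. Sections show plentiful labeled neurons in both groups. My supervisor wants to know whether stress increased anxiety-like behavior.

Pausing two months after a BNST injection would worry me if the virus had killed the GABAergic neurons. That loss can cause epilepsy, and I would need video-EEG during testing to interpret the stillness. This virus only labels the cells, however, and they are still there, so that reason for EEG is absent.

I'll run the usual analysis blind to group, comparing center time and immobility with each mouse as one observation and checking total distance for general slowing. If center avoidance holds up, I'll report increased anxiety-like behavior after stress.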